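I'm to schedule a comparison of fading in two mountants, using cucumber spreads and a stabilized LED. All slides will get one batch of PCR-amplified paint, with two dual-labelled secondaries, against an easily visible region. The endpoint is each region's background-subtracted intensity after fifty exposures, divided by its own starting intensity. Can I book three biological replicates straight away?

Lamp drift would be the standard concern, but the stabilized source takes care of that.

I do notice a duplex probe with only one detector for each end. Since opposite strands present different sequences, such arrangements leave sites unused. My paint offers four kinds of flank, and adding the secondaries' reverse complements would raise the ceiling from three dyes per strand to five. If I were hunting a barely detectable segment, that could decide whether I saw it.

But I'm dividing a visible signal by itself. Empty flanks reduce the first and last frames by the same factor, which cancels, and both mountants get identical labelling. The missing brightness can't change which preserves the dye better.

I'll book the three replicates, split each plant's slides between mountants, and keep the two secondaries as planned.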